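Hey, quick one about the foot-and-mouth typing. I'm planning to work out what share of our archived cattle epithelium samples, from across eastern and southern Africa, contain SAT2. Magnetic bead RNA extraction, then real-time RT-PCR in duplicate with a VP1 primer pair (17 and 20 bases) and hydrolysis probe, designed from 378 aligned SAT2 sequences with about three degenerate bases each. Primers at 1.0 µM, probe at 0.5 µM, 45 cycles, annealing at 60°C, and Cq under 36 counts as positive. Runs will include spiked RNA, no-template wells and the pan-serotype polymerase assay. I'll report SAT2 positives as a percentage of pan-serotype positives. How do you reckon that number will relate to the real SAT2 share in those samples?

Let's draw the fraction first, with VP1 positives on top and polymerase positives underneath. It gives the real share only if both assays detect SAT2 about equally well. Hydrolysis-probe PCR works best on conserved targets, where three short binding sites are nearly identical in every sample. The polymerase gene fits that description. VP1 encodes an exposed capsid protein under immune selection, and SAT2 is especially diverse, with many geographically distinct topotypes differing by roughly 20% or more in VP1 nucleotide sequence.

Would our degenerate bases cover that? Three per oligo handle the commonest variants, but a 17- or 20-base site contains around six third-codon positions, and the 378 sequences will favour well-sampled outbreaks. At 60°C, a 17-mer has little binding strength to spare. One internal mismatch may be tolerated, but several, or one at the 3′ end, can cost many cycles, and a mismatched probe may give no signal at all. High primer concentrations help somewhat, but running 45 cycles doesn't rescue anything beyond our cutoff of 36.

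Fresh epithelium often has enough virus to absorb a delay, while degraded archive material has less margin. A sample at Cq 28 in the polymerase assay is lost with an eight-cycle penalty, yet stays in our denominator. The spike won't warn us, because it doesn't carry that sample's mismatches. Cross-reaction with other serotypes could push the other way, but needing all three oligos to bind makes it much less likely.

So we should expect an underestimate, possibly a substantial one, with misses clustered in particular lineages and regions. We can't put a size on it without testing. We should run representatives of each relevant topotype, sequence VP1 from pan-positive, SAT2-negative samples across regions and years, and add lineage-specific assays where needed. Until then, we should report the percentage as a minimum SAT2 share.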